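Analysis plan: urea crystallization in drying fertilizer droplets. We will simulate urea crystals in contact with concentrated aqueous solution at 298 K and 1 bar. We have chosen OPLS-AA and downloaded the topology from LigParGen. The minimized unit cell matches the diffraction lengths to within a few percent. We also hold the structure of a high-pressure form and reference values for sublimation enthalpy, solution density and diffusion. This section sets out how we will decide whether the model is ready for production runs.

The topology came from LigParGen, which calculates charges for each molecule, whereas tabulated OPLS-AA assigns them by atom type. We will therefore treat it as a separate force field. For urea, we expect it to turn the room-temperature crystal into a dense amorphous solid, probably because its charges are much stronger. Our minimized cell cannot exclude this, since minimization only finds the nearest energy minimum.

1. We will compare generated and tabulated charges on the hydrogen-bonding atoms, and carry tabulated OPLS-AA through every test as a control.
2. As the deciding test, we will run a periodic 5 × 5 × 5 supercell for at least 10 ns at 298 K and 1 bar, scaling each axis independently.
3. We will classify the trajectory. Equivalent axes fluctuating around one mean are acceptable, while lasting splitting with retained order means distortion. Disordered molecules form an amorphous solid if they neither translate nor rotate, and a melt if they move. An ordered crystal that is 10–20% too dense will not fail on density alone.
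4. Only after confirming order will we calculate cohesive energy from mean potential energies, as E(crystal)/N − E(isolated molecule) for N molecules. Even amorphous urea can give a magnitude close to the sublimation enthalpy.
5. We will repeat from the high-pressure form and at higher temperatures to expose trapping. Periodic crystals superheat, so we will report no melting point.
6. With one water model, we will check density, radial distribution functions and diffusion (one-sixth of the mean-square displacement slope) from dilute to supersaturated solution. Dense, sluggish solutions suggest overbinding.

Production requires both the experimental packing and acceptable solutions, with tabulated OPLS-AA and GAFF-D3 as the leading candidates. The expectation of collapse rests on short simulations that did not isolate the charges, so our own trajectories will decide.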